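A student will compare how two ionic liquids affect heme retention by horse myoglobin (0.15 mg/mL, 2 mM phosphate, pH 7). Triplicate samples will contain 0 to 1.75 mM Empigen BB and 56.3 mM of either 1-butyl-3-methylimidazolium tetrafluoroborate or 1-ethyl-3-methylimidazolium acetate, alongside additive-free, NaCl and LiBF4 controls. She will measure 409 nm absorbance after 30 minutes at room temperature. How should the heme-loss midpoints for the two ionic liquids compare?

The ionic liquids are present at nearly thirty times the buffer concentration, and tetrafluoroborate can hydrolyse to release acid and fluoride. A substantial fall in pH would loosen the heme and make that liquid look more destabilising. However, hydrolysis is slow near neutral pH at room temperature. With fresh solutions at pH 7, a 30-minute incubation should produce little acid, and the LiBF4 control would reveal an effect arising from that anion.

The remaining question is whether either liquid is concentrated enough to compete with the detergent. At 56.3 mM, each makes up only about 1% of the solution by weight and behaves largely as a dilute dissolved salt. The butyl cation is more hydrophobic than the ethyl one, and tetrafluoroborate is more chaotropic than acetate, but such differences generally need concentrations of hundreds of millimolar or more to destabilise a folded protein substantially. Neither short-chain cation forms micelles here. Empigen BB, with its much longer tail, is far better at disrupting the heme pocket and taking up the released heme. It is also zwitterionic, so its aggregation is fairly insensitive to modest amounts of salt.

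The two midpoints should therefore be about the same, and close to those of the NaCl, LiBF4 and additive-free controls. Absorbance at 409 nm should fall over a similar Empigen range in every series, with any ionic-liquid shift being small.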